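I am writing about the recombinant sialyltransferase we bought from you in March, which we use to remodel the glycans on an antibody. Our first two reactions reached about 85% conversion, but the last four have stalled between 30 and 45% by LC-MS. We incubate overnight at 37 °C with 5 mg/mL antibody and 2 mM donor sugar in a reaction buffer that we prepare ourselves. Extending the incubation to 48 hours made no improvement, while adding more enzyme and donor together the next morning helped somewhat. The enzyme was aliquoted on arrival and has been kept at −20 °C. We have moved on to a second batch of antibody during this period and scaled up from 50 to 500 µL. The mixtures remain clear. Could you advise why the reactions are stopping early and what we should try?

The likeliest cause is degraded donor, although the new antibody batch also needs checking. Scale alone is unlikely to matter.

1. CMP-sialic acid hydrolyses when warm or acidic, releasing CMP, which inhibits the enzyme. Use fresh donor, freeze single-use aliquots and add a second dose after 6 to 8 hours. Alkaline phosphatase removes the CMP.

2. The second antibody batch may carry less terminal galactose, which the enzyme requires. If your spectra show mostly G0F remaining, treat with β1,4-galactosyltransferase, UDP-galactose and manganese first.

3. Your buffer or the antibody formulation may have shifted the pH. Measure the complete mixture, and exchange the antibody into fresh buffer at the datasheet pH.

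4. The enzyme may have lost activity, particularly if aliquots were refrozen or kept in a frost-free freezer.

To separate these, run 50 µL reactions in fresh buffer with an unused enzyme aliquot, testing each antibody batch with old and fresh donor. Sample at 4, 8 and 24 hours, because some sialyltransferases remove sialic acid again as CMP accumulates. If conversion peaks and falls, stop earlier.

Should the first batch still stall with fresh donor, please send us the lot number and spectra so that we can investigate the enzyme and discuss replacement.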